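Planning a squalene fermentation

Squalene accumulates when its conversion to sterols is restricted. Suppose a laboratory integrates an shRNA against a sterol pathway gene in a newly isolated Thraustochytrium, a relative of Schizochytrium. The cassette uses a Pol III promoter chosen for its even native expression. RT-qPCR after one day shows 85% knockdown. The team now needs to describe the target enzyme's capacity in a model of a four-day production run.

The customary shortcut is to apply the first day's value to the entire run, but stable integration and even promoter activity do not ensure lasting silencing. In Schizochytrium, repression slackens as a culture gets older. A possible reason is the absence of RNA-dependent RNA polymerase (RdRP), which amplifies silencing signals, and a related host may share the weakness.

1. Establish whether the isolate has a native or introduced RdRP. If it has neither, expect the target transcript to recover in part.

2. Collect RNA from the parent and three independent transformants at about 24, 60 and 96 h. Compute K(t) = 1 − R_shRNA(t)/R_parent(t), with R the normalised transcript abundance. In a new species this is the most important step. Repeating a day-one assay over many passages cannot replace it.

3. Until those results arrive, treat 85% as optimistic. For Schizochytrium itself, the approximately 20% restored at 96 h by an added RdRP supplies a working discount for moderate or strong knockdown, K(96) ≈ K(24) − 0.20. The relative form, K(24)/1.2, avoids negative answers when knockdown is weak. An early 85% would become about 65–71% in that host. These figures rest on indirect evidence from one strain and should not be adopted for Thraustochytrium without a time course.

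4. Allow enzyme capacity to rise with time in the model, and explore both small and large losses. A subjective span for Schizochytrium is 5–35 points, but another species could lie outside it. Postpone any decision that depends on the loss until it has been measured.

5. If repression must last, run the construct with and without an added RdRP for all four days. Adjust its depth by pairing several promoters with several target sites, expecting promoter strength to offer the wider range. Rank the candidates while squalene is being produced.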